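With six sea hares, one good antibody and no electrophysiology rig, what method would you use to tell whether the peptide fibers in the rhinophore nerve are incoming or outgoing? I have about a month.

I'd ligate the nerve and immunostain it. Peptide is made in cell bodies and shipped along axons, so staining fades on the side of a tie cut off from its source, while the connected side may or may not brighten. Fading on the rhinophore side indicates outgoing fibers, and fading on the cerebral ganglion side indicates incoming ones.

Use one animal in the first week to learn the approach and check staining. Include the cerebral ganglion and sections of the rhinophore with its ganglion, since the location of stained cell bodies is a useful clue. In week two, pilot the ligation in one animal. Use three more in week three, leaving one spare.

Anesthetize with isotonic magnesium chloride, roughly a third to half of body weight. Place two tight ties of fine silk about 2 mm apart on one nerve, and expose the opposite nerve without tying it. Close the incision and allow a full three days at about 15°C, since fading probably depends on degeneration and is unreliable earlier. The timing is uncertain for this nerve, so extend to five if the pilot shows little. Collect both nerves with the ganglia attached, which preserves orientation, and fix them pinned in 4% paraformaldehyde overnight at 4°C. Stain them together with 0.5 to 1% Triton and two to three days in primary. If the sheath blocks penetration, cut longitudinal cryosections.

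Compare each side with the untied nerve to tell loss from buildup. Also look for swollen, bright axons just outside each tie, which point to a source on that side. Some peptide returns by retrograde transport, so a small buildup opposite a large one needn't mean two populations. Strong buildup on both sides suggests a mixed nerve.

If surgery proves awkward, tie the nerve in an isolated preparation with both ends attached and keep it in seawater-adjusted L15 at 15°C. Timing may differ in culture, so try three days and a later point. For mixed or unclear results, use the spare animal for biocytin backfills, filling one nerve toward the brain and the other toward the rhinophore, then stain for the peptide. Double labeled cell bodies locate the source directly, although a failed fill tells you little.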